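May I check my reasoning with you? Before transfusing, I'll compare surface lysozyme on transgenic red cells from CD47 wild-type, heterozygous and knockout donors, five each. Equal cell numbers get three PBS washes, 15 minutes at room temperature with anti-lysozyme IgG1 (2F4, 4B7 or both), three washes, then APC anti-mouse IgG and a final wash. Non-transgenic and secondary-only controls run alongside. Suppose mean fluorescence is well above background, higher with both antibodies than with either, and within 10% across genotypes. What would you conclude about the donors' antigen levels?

Following the lysozyme from donor to detector, the first place you could lose it is in the washes. It is part of a membrane-anchored protein, so PBS will not remove it, and mature red cells will not appreciably internalise it in 15 minutes at room temperature. You could lose some cells, but that would matter only if the loss were large and favoured bright or dim cells differently by genotype. The rapid clearance of CD47-null cells requires a recipient's macrophages, so it gives no reason to expect such a loss in your tubes.

Next, some primary antibody could dissociate during washing, or the secondary could run short and put a ceiling on the signal. Dissociation should remove a similar fraction in every genotype, because the epitopes and antibodies are identical. A ceiling would matter more, since it could make unequal cells look equal. However, the higher signal with both antibodies shows that detection has room to rise above the single-antibody readings, and those also match across genotypes. That increase is what you would expect from antibodies binding separate epitopes, and it need not be exactly additive.

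Finally, the antibodies could bridge cells into clumps, which would either count as bright events or be gated out. To hide a real difference, clumping would have to offset it closely under all three staining conditions. That is unlikely, and your scatter plots would show heavy agglutination. Your two negative controls already cover nonspecific staining and IgG carried over from the donor.

I would conclude that the three genotypes carry comparable amounts of antibody-accessible surface lysozyme, with means agreeing to about 10%, and that CD47 dosage has no substantial effect on starting antigen level. You can go ahead with the transfusions, and a sizeable later difference between groups would be poorly explained by antigen density on the donor cells.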